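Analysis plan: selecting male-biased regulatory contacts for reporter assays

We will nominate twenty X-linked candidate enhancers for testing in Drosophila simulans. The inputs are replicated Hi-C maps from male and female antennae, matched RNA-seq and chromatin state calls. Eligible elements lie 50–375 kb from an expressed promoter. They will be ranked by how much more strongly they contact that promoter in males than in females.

The customary ranking would use male-to-female contact ratios at equal depth. That could favour distant elements simply because the male X lacks a paired homolog. An unpaired fibre apparently bends more freely, making relatively more long contacts. Removing inter-homolog reads from female data would not reproduce this refolding.

We will therefore build a pairing control. A polymer model of the X will be run with homologs tethered, then rerun with the copies apart and untethered. Chromatin labels and all other parameters will stay fixed. From a few hundred trajectories per condition, we will count contacts within 160 nm and fit log P = a + b log s, where P is median contact frequency at separation s.

We will fit the depth-matched, balanced maps likewise and compare shifts in b by chromatin state. A shift extending to inactive chromatin will be considered compatible with unpairing. Candidates will be ranked after dividing each contact by its own sex's X decay curve.

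Because the model only partly explains strong male X contacts, any excess will remain a hypothesis for testing.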